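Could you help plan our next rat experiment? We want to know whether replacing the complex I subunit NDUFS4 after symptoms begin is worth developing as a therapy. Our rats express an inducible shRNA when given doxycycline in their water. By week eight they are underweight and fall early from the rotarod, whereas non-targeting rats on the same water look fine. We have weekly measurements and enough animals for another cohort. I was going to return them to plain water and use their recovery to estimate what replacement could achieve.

Make your main test replacement of NDUFS4 while the rats keep drinking doxycycline. The drug inhibits mitochondrial translation, and rats short of complex I may suffer at a dose that your controls tolerate. Plain water would lift that burden too, possibly exaggerating the promise of a therapy. A genotype × withdrawal interaction would appear under either explanation.

1. Recode the NDUFS4 cDNA with synonymous changes so that it escapes the shRNA. Package it in an AAV that reaches the affected cells in rats.
2. Pilot several doses, aiming for near-normal protein in target tissues. Measure the heart too, because an intravenous dose sufficient for the brain can cause dangerous cardiac overexpression.
3. Once deficits appear, randomize knockdown rats, balanced for performance, to this vector or empty vector. Leave doxycycline unchanged in both. This comparison matters most, because only the restored protein separates the groups.
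4. Add a plain-water group, medicated rats without knockdown, and transgenic rats that were never induced. Give some healthy rats the vector to reveal toxicity.
5. Follow weight and rotarod performance for about twelve weeks. Allow extra animals for measuring protein in nervous tissue, heart and muscle at baseline, in early recovery and at the end. Include neuron counts and a downstream marker such as complex I activity.

If the vector group outperforms the empty-vector group, you have support for replacement. If only the plain-water group improves, particularly before NDUFS4 returns, doxycycline probably contributes to the illness. Rescue is not guaranteed, but before abandoning the therapy, look for poor delivery, overexpression toxicity and neurons lost before treatment.

The evidence for selective drug harm is limited, and laboratories disagree, so it may not apply to your rats. You can check directly by comparing medicated and plain water in animals made NDUFS4-deficient by another method.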